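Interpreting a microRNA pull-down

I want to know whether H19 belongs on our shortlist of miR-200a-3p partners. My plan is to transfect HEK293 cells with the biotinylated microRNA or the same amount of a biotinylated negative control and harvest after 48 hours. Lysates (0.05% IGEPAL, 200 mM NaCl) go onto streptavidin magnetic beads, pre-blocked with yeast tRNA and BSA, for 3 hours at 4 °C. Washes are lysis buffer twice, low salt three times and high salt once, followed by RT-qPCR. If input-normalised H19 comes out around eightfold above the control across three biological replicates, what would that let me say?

My first thought is that H19 is a long, structured RNA that could cling to beads or to any biotinylated oligonucleotide. To explain this result, though, that sticking would have to be eight times greater with miR-200a-3p than with the control. Both arms have the same beads, tag, amount of RNA and washes, so general stickiness appears in both. The tRNA and BSA block and the high-salt wash should reduce it further. I don't see it plausibly producing a consistent eightfold difference.

Next I wonder whether the microRNA simply changes how much H19 is present over 48 hours, so that more comes down as background. Normalising each pull-down to its own input takes care of that. Provided the H19 signal is within the assay's quantifiable range, a gap of about three cycles is also well beyond ordinary qPCR scatter.

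What remains is how far the observation reaches. A transfected microRNA is usually far above its natural level, and the capture recovers whole complexes, including any that form after lysis. That could reveal an association that is weaker at native abundance, or one bridged by another molecule. This would matter for a claim about direct binding or sponging, but it is an acceptable limit for choosing candidates.

So I would put H19 on the shortlist. You could say that H19 is reproducibly enriched about eightfold with biotinylated miR-200a-3p relative to a negative control in transfected HEK293 cells, supporting a sequence-dependent association. If you later want to establish direct pairing, I would look for a candidate site in H19 and test whether mutating that site, or the microRNA seed, abolishes the enrichment.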